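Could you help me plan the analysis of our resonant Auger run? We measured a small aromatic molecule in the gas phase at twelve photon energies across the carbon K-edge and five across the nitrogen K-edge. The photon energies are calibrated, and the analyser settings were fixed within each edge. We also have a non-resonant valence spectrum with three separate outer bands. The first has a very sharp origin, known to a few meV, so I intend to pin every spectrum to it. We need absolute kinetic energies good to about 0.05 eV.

Choose your reference by how little its vibrational envelope changes on resonance. That matters much more here than how precisely its energy is tabulated.

Nuclear motion during the core-excited state's lifetime redistributes vibrational intensity, and exciting equivalent atoms can break symmetry and activate new modes. Your sharp origin keeps its binding energy but may become impossible to pick out. Pinning a vibrationally excited peak in its place would raise the kinetic energies by roughly one to a few tenths of an eV, well beyond your target. Aligning leading edges or fitting with the direct spacings is also unreliable, since both the edge and the progressions can change.

1. Calibrate the non-resonant spectrum on the adiabatic origin, which is safe there.
2. At every photon energy, overlay each isolated participator (one-hole) band on its non-resonant counterpart. Match the resolution, let height and offset vary, and judge shape alone.
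3. Select the band that changes least and retains a recognisable peak. Do this separately for carbon and nitrogen, because a band can fade if its orbital has little density on the excited atom.
4. Read that peak's binding energy, BE_ref, from the non-resonant spectrum. Use an adiabatic value only if it coincides with the peak.
5. Measure the peak's position, KE_ref, in each resonant spectrum. Add Δ = (hν − BE_ref) − KE_ref to the entire kinetic energy axis.
6. Plot Δ against photon energy within each edge. A trend resembling the absorption profile suggests a moving reference. Also confirm that distorted bands have no signal below their adiabatic binding energies, apart from broadening and hot bands.
7. Include the precision of BE_ref and any remaining shape change in your error budget.

Support for this approach is qualitative and narrow, so let your overlays decide which band to use. An origin that stays clearly identifiable remains valid. If no band holds its shape, use a calibrant gas or off-resonance spectra with identical analyser settings.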